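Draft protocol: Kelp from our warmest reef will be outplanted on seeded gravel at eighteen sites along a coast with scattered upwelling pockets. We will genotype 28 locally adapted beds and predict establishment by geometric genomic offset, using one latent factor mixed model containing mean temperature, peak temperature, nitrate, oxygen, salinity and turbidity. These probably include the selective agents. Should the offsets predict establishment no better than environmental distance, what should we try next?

Comments: The model has to assign credit among measurements that travel together, and has few independent observations to work from. In that position, regression estimates the combined effect much better than the individual shares.

Upwelled water is typically cold, rich in nitrate and low in oxygen, so 28 beds may barely distinguish four of your predictors. Noisy shares would probably overstate the mismatch at some sites, and you might abandon good reefs or decide that the genotypes are uninformative. For kelp this is a suspicion, since the support comes from simulated populations. The fallback to test is one model per variable, whose repeated counting of shared effects can cost less than the joint model's noise.

1. Standardize the six variables, and apply the same scaling to the outplanting sites.
2. Choose the number of latent factors from a genetic PCA, and fit six separate models using all L filtered SNPs.
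3. Bind the effect sizes into a matrix B, with L rows and six columns.
4. Compute dᵀBᵀBd/L for each source-to-site difference d, retaining the off-diagonal terms.
5. Compare the new offsets, the old offsets and environmental distance against establishment, dropping each bed in turn. If joint fitting was the weakness, the new offsets should predict consistently better than the old.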